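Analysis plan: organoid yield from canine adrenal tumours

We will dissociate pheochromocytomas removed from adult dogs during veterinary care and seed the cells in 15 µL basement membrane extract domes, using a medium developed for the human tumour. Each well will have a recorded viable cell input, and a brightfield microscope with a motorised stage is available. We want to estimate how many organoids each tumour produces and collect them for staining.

Counts from such cultures reflect where cells move as well as how they grow. In adult human pheochromocytoma, cells can leave the dome and form organoids outside it from about two weeks. Those remaining form a web that contracts by about four weeks into a dense cluster resembling a giant organoid. Counting only the dome could thus miss the organoids and score the cluster instead. The human evidence is limited and may not apply to dogs, so we will establish location directly, treating the whole well as the unit of observation.

1. At plating and weekly, we will save a wall-to-wall 4× tile scan covering the floor and the dome's depth. We will record the original dome outline and photograph emerging structures at 10× or 20×.
2. Before each feed, we will note whether outside organoids are attached or loose. Medium will be withdrawn gently by hand from a clear spot and examined before disposal.
3. We will fix one size threshold for all dogs and exclude plated aggregates using the baseline scans. Outside organoids, organoid-like structures inside, and dense clusters will have separate columns.
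4. Yield will equal organoids divided by viable cells plated, reported by location and culture day. Dense clusters will not contribute. We will not call a slow culture failed at six weeks, since human cultures can need five to nine before first passage.
5. At collection, we will retain the medium and rinse organoids from the surrounding floor before dissolving the matrix. Dense clusters will be labelled separately.
6. We will rescan each emptied well and compare recovery with the final count.
7. Because counts cannot establish identity, we will compare an aliquot with the source tumour for synaptophysin, chromogranin A, SOX10 and nestin.

We will narrow the imaging area only if the full scans show that no organoids would be missed.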